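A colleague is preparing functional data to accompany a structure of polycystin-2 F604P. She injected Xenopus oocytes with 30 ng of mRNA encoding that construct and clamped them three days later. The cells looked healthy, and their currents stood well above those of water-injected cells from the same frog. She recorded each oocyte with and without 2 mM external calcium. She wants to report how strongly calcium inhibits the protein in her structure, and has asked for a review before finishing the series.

Her schedule and construct are appropriate. A three-day incubation causes trouble when the target is wild-type polycystin-2, which can need about 90 ng of mRNA and seven days to give measurable current. Using F604P as a stand-in is then risky, because its gating differs and it can respond to polycystin-1 in the opposite direction. Here, however, the structure is of F604P, so the mutant is itself the subject, and its current is already clear. She should finish the series in the ordinary way.

1. Keep injecting 30 ng and recording on day 3. Raising the dose would put the cells at risk, since 60 ng of this mutant can kill most oocytes by day 5.
2. Prepare water-injected controls from every batch, and record them on the same day in the same solutions.
3. Begin in buffered 100 mM NaCl without added calcium. Hold at −50 mV and apply 400 ms steps from −100 to +100 mV in 20 mV increments, reading the current at the end of each step.
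4. Perfuse the same solution containing 2 mM calcium, wait for a steady response, and repeat the steps.
5. Wash the calcium out and record once more. Recovery helps to separate inhibition from rundown or a changing leak.
6. Subtract the mean control current for each solution and voltage. Calculate fractional inhibition for each cell as 1 − (corrected current with calcium/corrected current without calcium). Omit voltages close to reversal, where the ratio becomes unstable.
7. Repeat with oocytes from other frogs, and plot inhibition against voltage with confidence intervals, stating the numbers of cells and batches.

The figure legend should name F604P and give the dose and recording day. With that labeling, the measurement answers her question, and a longer incubation is unnecessary.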